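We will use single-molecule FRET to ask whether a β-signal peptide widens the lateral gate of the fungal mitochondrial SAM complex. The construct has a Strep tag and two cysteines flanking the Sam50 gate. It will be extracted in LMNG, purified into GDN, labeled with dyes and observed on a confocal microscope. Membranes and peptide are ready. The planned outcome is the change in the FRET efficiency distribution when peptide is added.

Add 200 mM arginine to the membranes before any detergent, and keep it present through affinity elution. Without it, SAM can form artificial inverted dimers whose gates are already open. These could mask the peptide's effect and introduce energy transfer between neighboring complexes. Filtering bright bursts would waste data and miss pairs with an unlabeled partner.

Work cold and readjust the arginine buffers to pH 8.0. Switch to 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, without arginine, for size exclusion.

Before collecting fluorescence data, run this material beside a preparation that never received arginine on blue-native PAGE. Include the final labeled samples, since the benefit has not been established after labeling. Select the smallest dose that leaves mostly single complexes, and require all subunits on SDS-PAGE.

For accepted samples, calculate E = A/(A + D) for each burst, where A and D are corrected acceptor and donor counts. Compare distributions with and without peptide. Report the residual dimer fraction too, because it could explain a minor unresponsive population.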